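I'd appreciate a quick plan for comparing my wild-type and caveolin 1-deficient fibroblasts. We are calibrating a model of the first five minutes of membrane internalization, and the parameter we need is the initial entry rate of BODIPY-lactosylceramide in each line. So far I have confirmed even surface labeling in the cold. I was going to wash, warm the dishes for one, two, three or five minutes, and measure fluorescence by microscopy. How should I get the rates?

Remove the probe remaining at the surface after each warming period, since it would otherwise swamp the internal signal. Chill the dishes immediately and back-exchange with several cold washes of fatty-acid-free albumin.

Include two unwarmed dishes per line. Back-exchange one to obtain residual background, and leave the other untreated to obtain total bound signal. Subtract that background from all readings, then divide each internal signal by the corrected total. Fit the early linear portion against time, and repeat on separate days with several clones. Keep labeling low enough that fluorescence remains proportional to probe amount.

Brief labeling becomes misleading when the goal is to detect glycosphingolipid missorting in cells without caveolae. That appears after prolonged excess, typically 5 µM for 3 hours at 37 °C followed by a 1-hour chase. It may not occur everywhere, as other groups' findings vary, so test it directly if your project moves that way.

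Your model covers only the first five minutes, and prolonged loading cannot measure initial entry. Go ahead with your schedule, and accept similar rates if you find them.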